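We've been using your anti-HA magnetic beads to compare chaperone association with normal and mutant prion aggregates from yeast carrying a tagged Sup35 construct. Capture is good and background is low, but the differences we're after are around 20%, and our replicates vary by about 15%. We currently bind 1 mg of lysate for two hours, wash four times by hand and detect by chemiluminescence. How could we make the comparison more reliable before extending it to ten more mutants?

I'd switch to near-infrared fluorescent detection and measure each chaperone relative to the HA bait in the same lane. That avoids chemiluminescence's limited linear range and corrects for differences in capture and bead loss. Run a twofold dilution series to confirm that both signals are linear, and heat eluates in SDS buffer at 95°C for ten minutes so that all the Sup35 enters the gel.

Washing is the next suspect, because chaperones dissociate while the bait stays bound. Keep your binding conditions, but time four cold 1 mL washes at one minute each, handle few tubes at once and move the beads to a fresh tube before eluting. Harvest at matched density and keep nucleotide conditions constant, since ATP releases Hsp70.

To locate the noise, split one lysate into three pulldowns and load one eluate three times. Scatter between repeat lanes implicates the blot, extra scatter between pulldowns implicates handling, and tight results in both point to cultures or lysis.

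At 15% variation, detecting a 20% difference takes about ten independent cultures per strain, whereas at 8% it takes about four. Allow more for ten comparisons, and include wild type in every batch. Also check the pelletable fraction of Sup35, since extra soluble bait lowers the ratio. If blots remain noisy, move to targeted mass spectrometry.

For the new strains, tag full-length Sup35 carrying each mutation, since a co-expressed NM fragment can sometimes mask a mutant's effect on aggregates, even at single copy with the matching mutation. Check on semi-denaturing agarose gels that each tagged pair preserves any size difference between untagged wild type and mutant.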